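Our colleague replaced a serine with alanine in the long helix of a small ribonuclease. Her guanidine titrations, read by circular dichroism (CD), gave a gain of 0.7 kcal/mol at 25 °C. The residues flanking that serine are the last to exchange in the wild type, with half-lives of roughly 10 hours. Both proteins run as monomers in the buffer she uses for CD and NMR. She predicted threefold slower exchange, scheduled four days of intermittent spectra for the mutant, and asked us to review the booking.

The natural first move is to multiply the wild-type half-life by exp(ΔΔG/RT), and she was right to make it. The factor is about 3.3, which puts the mutant's half-life near 33 hours.

That calculation can mislead when a change firms up a loose helix away from the slowly exchanging core. CD then detects an improvement that the core amides scarcely share, and a two-state fit inflates the global gain. Her substitution is flanked by the most persistent amides in the protein, so both techniques should be sensing the same stabilization.

The booking can stand. Spectra from about 8 to 100 hours will span a quarter of a half-life to three half-lives for the mutant, and 2.5 to 30 hours will do so for the wild type. She should record a starting spectrum, fit the decays, and divide each intrinsic rate by the observed rate to obtain protection factors. Under EX2 conditions, RT ln(PF_mutant/PF_wild-type) for the slowest amides gives the global gain, which she can reasonably expect to match her titrations.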